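How far does a negative result extend? On ordinary agar, the mould Aspergillus niger forms essentially no sclerotia, its compact resting bodies, and genes needed for them appear to do nothing. On malt agar with detergent it forms plenty, and defects can be scored. Why is unknown.

Nitric oxide, similarly, gives enteric bacteria little protection against a β-lactam antibiotic in rich broth but much more in minimal medium, probably because poorly fed cells cannot compensate when it blocks respiration. The cases share a logic: one convenient condition can conceal what matters in another.

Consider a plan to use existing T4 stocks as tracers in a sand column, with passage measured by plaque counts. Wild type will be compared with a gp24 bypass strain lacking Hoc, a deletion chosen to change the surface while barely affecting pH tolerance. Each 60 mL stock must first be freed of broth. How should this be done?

Tolerance of pH is a finding from one condition, as were those from ordinary agar and rich broth. It says nothing about repeated trips through a pump, where Hoc may support the head. Anyone filtering both stocks and assuming equal recovery could load too little live mutant, then attribute the shortfall to retention by sand.

On limited evidence, T4 without both gp24 and Hoc can indeed lose infectivity during hollow-fiber processing. Exchange it by gravity on Sepharose 4B in the final buffer, dividing the volume among runs, and titer the pooled void peaks just before use. If pumping is needed, first try an aliquot alongside wild type, matching pressure, flow and passes, and hold another unpumped. Compare titer multiplied by volume at each stage, and proceed only if repeated pilots leave enough infectious tracer.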